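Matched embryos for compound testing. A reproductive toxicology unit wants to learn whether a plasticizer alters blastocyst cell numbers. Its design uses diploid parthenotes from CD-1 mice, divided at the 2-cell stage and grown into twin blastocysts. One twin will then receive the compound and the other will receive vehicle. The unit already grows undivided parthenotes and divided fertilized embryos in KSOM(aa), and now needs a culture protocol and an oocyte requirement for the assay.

Settle the medium before the sample size. Divided parthenotes can develop very poorly in KSOM(aa) even when both of the unit's existing embryo types thrive in it. Neither predicts the supply of twins, and nor does immediate survival, which can be nearly complete in cells that later fail.

1. Obtain SAGE 1-Step as the first choice, plus at least one other commercial single-step human IVF medium. G-TL, Global, CSC and GM501 are all reasonable, with no established best.
2. Distribute embryos from each activation batch across the media, aiming for about 25 divided parthenotes in each. Include undivided parthenotes and, if possible, divided fertilized embryos.
3. Separate the blastomeres within five hours of first cleavage. Place each in 75 µL in a round-bottomed 96-well plate, recording which wells hold sisters.
4. Incubate for 72 hours at 37°C under 6% CO₂ in air, without oil or medium changes.
5. Tabulate pairs giving two, one or no blastocysts. If only divided parthenotes fail, change medium before questioning the operator's skill.
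6. Choose a medium and take a lower confidence bound for q, the fraction of pairs giving two blastocysts.
7. For N pairs, collect N/(a × s × q × r) oocytes. Here a is the fraction becoming diploid 2-cell embryos, s is pair survival after separation, and r is pair recovery through imaging.
8. Stain untreated twins for NANOG (epiblast), SOX17 (primitive endoderm) and CDX2 (trophectoderm). Divide the higher sister's count by the lower, list zeros separately, and compare the ratios with random binomial partitioning. Roughly twofold epiblast differences are expected without treatment, while trophectoderm should be nearly equal.

Evidence for the failure is limited to one laboratory using B6C3F1 oocytes, homemade medium and atmospheric oxygen, and its cause is unknown. CD-1 embryos may behave differently, which a KSOM(aa) arm in the pilot will reveal.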